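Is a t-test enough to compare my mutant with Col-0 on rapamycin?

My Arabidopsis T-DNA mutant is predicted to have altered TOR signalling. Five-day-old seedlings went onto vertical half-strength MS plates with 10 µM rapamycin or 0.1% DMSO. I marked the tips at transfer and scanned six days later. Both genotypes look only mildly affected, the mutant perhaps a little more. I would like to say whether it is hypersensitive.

The measurement interval matters more than the test. Wild-type roots can resume normal growth after one or two days on this dose, possibly as the drug comes out of solution. At a constant control growth rate, two inhibited days out of six leave only a third of the effect visible.

1. Set up fresh plates, marking tips at transfer and daily for six days. Watch for precipitate.
2. Scan and trace each daily segment.
3. Divide each genotype's mean treated segment by its own mean DMSO segment for the matching day.
4. Plot these ratios. If they rebound towards 1, analyse both genotypes over one shared window before recovery, probably 0–48 hours. If they stay level, totals will do.
5. Fit log growth in that window against genotype, treatment and their interaction, with plate as a random effect. The interaction tests differing sensitivity.

Show the full curves, since this fading is not widely documented and may depend on your medium. Before claiming altered TOR sensitivity, also compare the doses of the stable inhibitor AZD-8055 that halve growth, testing roughly 0.03–10 µM.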